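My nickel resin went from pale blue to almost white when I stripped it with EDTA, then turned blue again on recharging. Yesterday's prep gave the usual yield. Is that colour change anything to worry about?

No, that is exactly what should happen. The blue comes from the bound nickel ions, so the resin turns white when EDTA removes them and blue again when you reload it. With your usual yield as well, you can carry on using it.

After recharging, wash out the loose nickel with water and then a buffer containing imidazole before equilibrating, and store the resin in 20% ethanol. You only need to strip it again when the yield drops or it looks fouled, often after five or more preps. The colour to watch for is brown, which usually means DTT or a similar reducing agent has reacted with the nickel.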